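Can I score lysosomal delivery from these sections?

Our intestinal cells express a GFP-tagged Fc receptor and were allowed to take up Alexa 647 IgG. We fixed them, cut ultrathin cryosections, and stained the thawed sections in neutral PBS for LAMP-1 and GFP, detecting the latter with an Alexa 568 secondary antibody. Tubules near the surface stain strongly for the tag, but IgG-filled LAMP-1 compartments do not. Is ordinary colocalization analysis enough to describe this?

GFP loses most of its fluorescence in acid, so lysosomes can contain the tag without looking green. This matters when you rely on GFP's own light in living cells, and masking can persist in fixed, unpermeabilized ones. You are detecting the tag with an antibody and an acid-insensitive dye, in compartments cut open to neutral buffer. Quenching cannot explain your result, so go ahead without a detergent comparison.

Define regions from LAMP-1, subtract local background, and measure the Alexa 568 and IgG signals at constant settings. Set the detection threshold with identically stained untransfected cells, and use the tubules as your positive control. Then calculate the proportion of IgG-positive regions that exceed that threshold in each independent preparation. Compare tag intensity in LAMP-1 regions with cells given no IgG.

If staining stays at background, report that the tag was not detected in late endosomes/lysosomes on immunolabelled sections. To go further and claim that the receptor never arrives, add lysosomal protease inhibitors and an anti-receptor antibody, because digestion can remove epitopes.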